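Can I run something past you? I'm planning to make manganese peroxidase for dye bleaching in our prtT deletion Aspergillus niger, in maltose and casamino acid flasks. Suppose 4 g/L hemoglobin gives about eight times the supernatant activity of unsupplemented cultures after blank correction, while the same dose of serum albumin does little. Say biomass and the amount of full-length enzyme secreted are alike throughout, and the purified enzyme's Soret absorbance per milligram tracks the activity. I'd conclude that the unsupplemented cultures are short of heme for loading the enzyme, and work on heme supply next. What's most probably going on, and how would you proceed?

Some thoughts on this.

Hemoglobin has peroxidase activity of its own, so carryover is the first candidate. However, the activity is blank corrected, and the purified enzyme itself shows more Soret absorbance per milligram, which places the difference in the product. Hemoglobin might instead act as a nutrient or a decoy for proteases. The prtT deletion already lowers extracellular proteolysis, albumin does little, and biomass and full-length enzyme are unchanged, so neither explanation can plausibly supply a factor of eight.

The amounts fit a change in heme occupancy. At roughly 16 kDa per heme, 4 g/L hemoglobin provides about 250 µM heme. Even a generous 100 mg/L of manganese peroxidase needs only about 2 µM, so transfer of around one percent would suffice. An eightfold gain at constant protein also implies that no more than about an eighth of the unsupplemented enzyme is active. Differences in calcium or manganese could alter activity, but would less readily explain a matching change in heme content that depends on hemoglobin.

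The supplement also carries about 14 mg/L of iron, so it could be feeding the fungus's own heme synthesis as well as donating intact heme. Unchanged growth argues against severe iron starvation, and either route would still mean that heme supply limits loading. The data do not show whether loading occurs inside the cell or after secretion, but the proposed conclusion does not depend on that.

Most probably, the unsupplemented cultures secrete largely heme-free enzyme and hemoglobin relieves the shortage. That reading is well supported, and work on heme supply should go ahead. A sensible first experiment is a hemin titration alongside an equimolar iron salt, judged by activity and Soret absorbance per milligram, to establish which form of supply is worth optimising.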